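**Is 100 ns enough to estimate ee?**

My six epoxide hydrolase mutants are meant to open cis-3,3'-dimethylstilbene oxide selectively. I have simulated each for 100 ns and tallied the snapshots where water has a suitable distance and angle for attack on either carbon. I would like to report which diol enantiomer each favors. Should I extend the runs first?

Your epoxide carbons both carry aryl rings, so even converged tallies may predict the favored enantiomer at chance level. Longer runs still miss the crowding and orbital overlap that develop during bond formation.

Spend the time locating both transition states with dispersion-corrected DFT in a 300–350 atom cluster containing substrate, water, catalytic residues and pocket lining. Include zero-point and solvation corrections, then calculate ee ≈ tanh[(E_unwanted − E_wanted)/2RT]. Evidence for this approach is sparse, so check known enzymes favoring each product first, and regard gaps of a few kJ/mol as undecided.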